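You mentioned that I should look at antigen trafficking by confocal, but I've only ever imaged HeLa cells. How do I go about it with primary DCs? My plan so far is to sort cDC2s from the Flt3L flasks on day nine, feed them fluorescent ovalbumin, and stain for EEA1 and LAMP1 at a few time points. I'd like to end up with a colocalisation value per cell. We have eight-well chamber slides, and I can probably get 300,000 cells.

Your plan will work, but sort your cDC2s as negative for CD115 and CX3CR1, staining cold. In Flt3L cultures, double-positive precursors can fill half the MHCII-high cDC2 gate and take up much more ovalbumin, so they could dominate your measurements. DCs are also smaller and much less adherent than HeLa cells, so attach them first and wash gently.

1. Check that the slides have a #1.5 coverslip bottom or removable chambers, and coat them with poly-L-lysine.
2. Seed 35,000 cells per well, or fewer if the tighter gate cuts your yield, and rest them for an hour at 37°C. Seeding in a small central droplet gives more cells per field.
3. Pulse with about 25 µg/mL Alexa Fluor ovalbumin (try 100 µg/mL if dim) for ten minutes, wash, and chase for 0, 15, 45 and 120 minutes, staggering starts to fix together. Use the remaining wells for three single-colour controls and secondaries alone.
4. Add an equal volume of 8% paraformaldehyde directly to the medium for 15 minutes to limit cell loss.
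5. Block Fc receptors and stain with rabbit anti-EEA1 and directly conjugated anti-LAMP1, keeping 0.1% saponin throughout.
6. Collect sequential z-stacks with a 63× oil objective, roughly 80 nm pixels and 0.3 µm steps, avoiding saturation.
7. Outline 30 to 50 cells per time point in Fiji and calculate the Manders fraction of ovalbumin overlapping each marker, using consistent thresholds.

Expect EEA1 overlap to fall as LAMP1 overlap rises, and repeat with three independent cultures. If cells wash away, pulse and chase in tubes, then fix and cytospin.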